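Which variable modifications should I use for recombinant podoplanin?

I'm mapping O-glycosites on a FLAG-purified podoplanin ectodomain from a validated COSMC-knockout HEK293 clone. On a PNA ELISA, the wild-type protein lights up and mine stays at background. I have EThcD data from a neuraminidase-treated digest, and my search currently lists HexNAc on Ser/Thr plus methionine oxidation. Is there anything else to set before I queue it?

Best answer: Add Hex1HexNAc1 (+365.1322 Da) on Ser/Thr, and let it share peptides with HexNAc (+203.0794 Da). You removed the core 1 synthase's chaperone while leaving its gene, and even PNA-negative protein can carry enough core 1 for MS to see. Your current settings would silently drop those glycopeptides.

People's experience is mixed, so test any hits: you want the m/z 366.140 ion and a parent mass 162.0528 Da heavier than the Tn-only version. If having no core 1 is essential, switch to a C1GALT1 knockout and check that protein too.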